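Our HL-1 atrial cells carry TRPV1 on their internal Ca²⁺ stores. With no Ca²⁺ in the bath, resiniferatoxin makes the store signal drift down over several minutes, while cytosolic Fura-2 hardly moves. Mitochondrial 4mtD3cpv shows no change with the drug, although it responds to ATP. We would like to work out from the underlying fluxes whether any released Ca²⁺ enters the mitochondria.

Switch the matrix sensor to mito-R-GECO1, for the following reason. Mitochondria receive only what escapes SERCA reuptake and other clearance, so a slow leak holds matrix concentration C close to 0.1 µM. The ATP response tests a much larger excursion.

Sensor occupancy is θ = Cⁿ/(Kdⁿ + Cⁿ), with Hill coefficient n. Differentiating gives Δθ ≈ nθ(1 − θ)ΔC/C, which is greatest when Kd equals C. Setting n = 1 for simplicity, θ(1 − θ) is 0.24 for mito-R-GECO1 (Kd about 0.14 µM) and 0.12 for 4mtD3cpv (about 0.6 µM). Dynamic range then scales the optical change, which can leave the FRET response buried in noise. Published constants vary and direct evidence is sparse, so compare both probes in your cells.

Because ΔC depends on channel opening, titrate resiniferatoxin against the store signal, expecting to need up to 10 µM. Because ΔC can turn negative by 30 minutes, image every 5 seconds across the addition. Compare background-subtracted fluorescence, divided by its baseline, with vehicle over the first minutes, and exclude brightening from matrix alkalinization with a pH probe.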